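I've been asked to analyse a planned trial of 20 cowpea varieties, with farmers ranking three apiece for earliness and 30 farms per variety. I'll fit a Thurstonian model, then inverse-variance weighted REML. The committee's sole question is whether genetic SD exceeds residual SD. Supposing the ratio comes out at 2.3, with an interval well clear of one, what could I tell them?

My weights will depend on the values being weighted. When the most distant observations count least, a spread looks narrower than it is. Here, varieties that nearly always win or lose would get huge variances and almost no weight. Thirty farms each generally suffice below a ratio of two, but above it more than 100 may be needed, so 2.3 could well be low.

Could that reverse my answer? Only an overestimate could produce a false pass, and this error runs downward. Removing it would carry us further above one. I'll keep the design and analysis, and on that result report that genetic SD exceeds residual SD.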